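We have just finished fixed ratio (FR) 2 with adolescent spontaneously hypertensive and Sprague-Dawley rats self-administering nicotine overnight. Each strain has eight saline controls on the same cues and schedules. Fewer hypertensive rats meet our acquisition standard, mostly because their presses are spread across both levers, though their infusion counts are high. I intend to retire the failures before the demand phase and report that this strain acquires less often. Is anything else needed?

Please keep the high-intake rats in the experiment. Your strain gap could reflect delayed lever discrimination, perhaps because scattered pressing buys ample nicotine at low ratios. Retiring them removes your chance to find out.

Overnight sessions can produce many infusions even without drug, so let each strain's controls define high intake. With eight controls, the upper 95% confidence limit is their mean + 2.365 × SD/√8. Compare each rat's rolling three-session average with the limit for those same nights.

Confirm patency, then send everyone above the limit into the demand phase, in both strains. Before starting, fix the window in which you will reassess lever choice. A previous failure whose active presses reach double its inactive presses becomes a late acquirer, with its demand data included and no further intake test. Rats that never get there remain non-acquirers, as do those with low training intake.

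Show the FR 1, FR 2, and final proportions side by side. Interpret a closing gap cautiously: the supporting evidence is limited, age and practice increase along with ratio, and a nonsignificant difference does not prove equivalence.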